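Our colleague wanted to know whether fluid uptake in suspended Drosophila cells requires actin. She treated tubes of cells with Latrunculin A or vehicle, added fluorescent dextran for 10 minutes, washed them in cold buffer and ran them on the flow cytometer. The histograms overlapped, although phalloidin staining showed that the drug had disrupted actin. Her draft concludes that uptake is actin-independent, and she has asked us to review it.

Most people would repeat the run with more drug, but the cytometer would still report entry minus exit. Fly cells can expel over a third of their dextran within five minutes. Latrunculin A slows this exit as well as entry, so even halved uptake can look normal at ten minutes.

She should pulse individually timed tubes for 1 minute with 1–2 mg/mL dextran. Separately, she should preload untreated cells, wash, and chase in drug or vehicle, sampling densely over five minutes. An early deficit with slower loss would mean both directions are inhibited.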